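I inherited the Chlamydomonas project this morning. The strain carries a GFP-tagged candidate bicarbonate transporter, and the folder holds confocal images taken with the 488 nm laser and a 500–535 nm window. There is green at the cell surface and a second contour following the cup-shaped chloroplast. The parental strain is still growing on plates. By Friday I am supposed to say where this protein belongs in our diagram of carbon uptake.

A quick answer of "both membranes" could put a transport step in our diagram that does not exist. Chloroplasts can produce their own green contour under these conditions. I cannot dismiss that because chlorophyll peaks in the red or because the signal follows an edge.

What I need most is a green-channel lifetime image. I will sample the contour, the chloroplast interior and clearly labeled surface membrane near the flagella, away from the cup. GFP should be around 2–3 ns and autofluorescence usually shorter, though my internal references take priority. A contour without GFP's lifetime counts as background.

I do not know how strong this effect is in algae, so I will image the parent at matching power, gain and contrast. I will also scan wavelengths, starting near 482 nm excitation and 525–542 nm detection, to see whether the contour fades while real GFP persists.

Even verified GFP would need markers or immunogold, since these membranes lie so close together. Until then, the diagram gets only the surface location, with the contour noted as possible autofluorescence.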